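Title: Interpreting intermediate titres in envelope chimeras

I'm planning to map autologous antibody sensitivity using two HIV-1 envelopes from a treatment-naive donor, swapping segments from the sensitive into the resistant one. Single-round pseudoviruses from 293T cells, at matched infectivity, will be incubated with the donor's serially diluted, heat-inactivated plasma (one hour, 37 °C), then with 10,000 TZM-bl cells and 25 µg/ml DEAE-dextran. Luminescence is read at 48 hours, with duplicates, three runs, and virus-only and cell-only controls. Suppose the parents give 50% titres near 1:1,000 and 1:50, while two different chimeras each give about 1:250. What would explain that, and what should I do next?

The TZM-bl assay reports entry through Tat-driven luciferase, and a plasma titre reflects the combined action of antibodies against several envelope epitopes. Transferring only some of those targets, or part of one conformational epitope, usually transfers only part of the sensitivity.

That is the likely explanation here. Each chimera is fivefold more sensitive than the resistant parent and fourfold less sensitive than the other, beyond the usual twofold or so of assay variation. Each segment may carry an epitope, contribute to a shared one, or alter exposure elsewhere.

Could something besides antibody be responsible? It would have to discriminate between otherwise matched viruses. Toxicity or reporter suppression would affect all four alike, complement is inactivated, and the donor takes no antiretrovirals. The 1:50 parent also shows that any general inhibition is weak at 1:250.

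Next, if the segments are distinct, combine them in the resistant background and test alongside both parents and single chimeras. A titre approaching 1:1,000 would indicate that together they explain the difference. If they overlap, test the shared region first.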